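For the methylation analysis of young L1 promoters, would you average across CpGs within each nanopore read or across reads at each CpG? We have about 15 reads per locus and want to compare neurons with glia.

I'd average across CpGs within each read, then summarise those reads per locus and sample. Neighbouring CpGs on a molecule are correlated, so the read is the more honest unit, and you keep any unmethylated subpopulation visible. With complete data, both orders give the same overall mean.

Use a fixed window over the 5′ UTR CpG island, roughly the first 500 bp for human L1. Keep reads that span it and anchor in unique flank, drop low-confidence calls, and require around 10 to 15 called CpGs per read. Modkit can extract the calls. For each locus, report mean methylation and the fraction of largely unmethylated reads, say below 30%.

Compare neurons with glia within each donor, using donors as replicates. A binomial mixed model on methylated and unmethylated counts, with donor, locus and read effects, works well. Fifteen reads per cell type will reveal only large differences at individual loci, so make the subfamily comparison your main test.

Averaging across reads at each CpG is better for profiles along the promoter or a particular site, such as the YY1 motif, preferably pooled across loci.

Call 5mC and 5hmC separately if you can. Neurons carry much more 5hmC, so combining them can hide or distort a cell-type difference.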